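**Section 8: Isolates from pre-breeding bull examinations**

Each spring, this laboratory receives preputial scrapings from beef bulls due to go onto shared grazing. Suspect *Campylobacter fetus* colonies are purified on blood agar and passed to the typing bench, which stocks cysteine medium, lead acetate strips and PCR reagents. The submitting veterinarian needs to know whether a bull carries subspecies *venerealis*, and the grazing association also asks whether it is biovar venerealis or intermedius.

1. Confirm the subspecies by requiring both nahE and ISCfe1, preferably with ISC2 primers, because subspecies *fetus* also usually produces H₂S. Notify the veterinarian immediately, since both biovars cause disease.
2. Inoculate cysteine medium, add a strip, and incubate microaerobically at 37 °C in a sealed container. Include known strains of both biovars and an uninoculated tube, as contamination can resemble a late positive.
3. At 72 hours, record black strips as intermedius. **Enter white strips as pending, however good the growth.** Roughly one intermedius isolate in five is still negative at this point and would be misnamed.
4. **Read again at five days.** Most slow producers will now have blackened the paper, and these also count as intermedius.
5. Test the remaining negatives by L-cysteine transporter PCR, because a few intermedius isolates stay negative. A 714 bp band means intermedius, and a 310 bp band means venerealis. If PCR indicates intermedius, favour it and report both results.
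6. State the method and incubation time so that recipients can judge the result. Without PCR, a five-day negative is only presumptive biovar venerealis.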